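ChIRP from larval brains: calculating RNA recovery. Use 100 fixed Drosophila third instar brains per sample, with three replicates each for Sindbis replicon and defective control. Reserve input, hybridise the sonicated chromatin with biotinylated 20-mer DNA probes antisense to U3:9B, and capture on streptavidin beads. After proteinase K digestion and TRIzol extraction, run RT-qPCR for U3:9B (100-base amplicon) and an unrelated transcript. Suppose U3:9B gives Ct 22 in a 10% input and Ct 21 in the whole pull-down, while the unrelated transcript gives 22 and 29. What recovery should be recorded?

The calculation assumes that a molecule of U3:9B is detected equally well in input and pull-down, so each treatment needs considering in that light. Fixation leaves adducts that hinder reverse transcription, and sonication breaks some RNA within the amplicon. Both occur before the input is reserved, however, and a 100-base amplicon tolerates fragmentation well. Provided that the input also receives proteinase K, cross-link reversal and TRIzol extraction, those losses should largely cancel.

The probes are present only in the pull-down, and some short DNA could survive extraction. A 20-mer cannot serve as the template for a 100-base product, but it could prime or obstruct reverse transcription on U3:9B. Altering the result appreciably would require a substantial share of the RNA to remain probe-bound after elution and extraction. Heating, acid-phenol partitioning and the usual DNase clean-up make that unlikely. Genomic DNA is likewise a minor concern for an expressed snoRNA, and a reaction without reverse transcriptase would reveal it.

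The beads and tube walls can retain RNA nonspecifically, but the unrelated transcript measures that background. It appears seven cycles later in the pull-down than in the 10% input, giving 10% × 2⁻⁷, or about 0.08%. This is far too little to account for the U3:9B signal.

For U3:9B, the pull-down appears one cycle earlier than the input and so contains twice as much, giving 10% × 2¹. The recovery to record is about 20%, against about 0.08% for the unrelated transcript, an enrichment of roughly 250-fold. This assumes near-doubling per cycle and that equal fractions of the two extracts enter the assay. If the reserved 10% was removed from the same lysate, recovery relative to the remaining 90% is about 22%.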